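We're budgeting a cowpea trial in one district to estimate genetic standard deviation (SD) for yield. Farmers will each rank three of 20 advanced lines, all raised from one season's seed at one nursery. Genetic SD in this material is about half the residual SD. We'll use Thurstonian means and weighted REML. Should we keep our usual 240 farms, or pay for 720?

Uneven seed age could masquerade as genetic variation, but your lots are all equally fresh.

You are, though, inferring a spread from placings, which express distance only through upsets. Where some entries almost always win or lose, their variances balloon and weighting strips out both tails. In a variety trial, that makes genetic SD too small.

It takes gaps that are large against the noise to do this. At your ratio of 0.5, even the best cowpea will lose regularly and the worst will sometimes win, so both keep their weight.

Stay with 240 farms. Underestimation becomes a concern at a ratio of around two, above which over 100 farms per variety may be needed. Below it, about 30 generally suffice, and you have 36, so run the analysis as planned.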